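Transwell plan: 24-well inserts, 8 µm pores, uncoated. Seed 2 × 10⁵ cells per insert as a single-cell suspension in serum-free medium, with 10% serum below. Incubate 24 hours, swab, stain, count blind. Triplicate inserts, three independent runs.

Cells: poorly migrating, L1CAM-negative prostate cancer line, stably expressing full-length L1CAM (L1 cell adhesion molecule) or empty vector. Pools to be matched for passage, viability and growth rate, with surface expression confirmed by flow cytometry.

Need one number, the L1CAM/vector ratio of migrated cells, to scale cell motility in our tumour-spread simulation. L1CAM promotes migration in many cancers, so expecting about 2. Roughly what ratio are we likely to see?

A ratio of 2 assumes that L1CAM's effect on motility is what limits passage through the filter. Matching growth and viability should deal with unequal cell numbers, flow cytometry will establish surface expression, and pools avoid clonal quirks. The serum gradient will fade over 24 hours, but it does so in both arms. The membrane is uncoated, although serum proteins should adsorb and allow some attachment.

What will the cells mostly be touching? A 24-well insert has about 0.33 cm² of membrane, so the seeding density is about 6 × 10⁵ cells per cm². A rounded cell 15 µm across covers roughly 180 µm², giving 0.36 cm² for the whole inoculum. That is more than a complete layer before any spreading, so the cells will settle against and on top of each other.

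This matters because L1CAM binds L1CAM on neighbouring cells. The full-length protein gives one pool an extra way to stick together, with a whole day of close contact and little matrix to compete for attachment. Starting from a single-cell suspension won't prevent clusters forming after settling. A cluster cannot pass through an 8 µm pore, so each cell must first pull free, and this line migrates poorly to begin with. The vector cells bear no such added cost.

Could the promigratory activity win anyway? L1CAM can stimulate movement through integrins and through its shed ectodomain, but nothing stated establishes substantial shedding, and the uncoated, serum-free upper chamber offers integrins little help. I expect adhesion to dominate, though I am less sure of the size than the direction, especially with low control counts.

The ratio would then largely reflect escape from aggregates. Replication would make it more precise without making it a measure of motility, and the simulation could inherit an effect of the wrong sign.

My working estimate is about 0.5, with fewer L1CAM cells crossing than controls. I would take the simulation's motility factor from tracking sparsely plated single cells on a relevant matrix instead.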